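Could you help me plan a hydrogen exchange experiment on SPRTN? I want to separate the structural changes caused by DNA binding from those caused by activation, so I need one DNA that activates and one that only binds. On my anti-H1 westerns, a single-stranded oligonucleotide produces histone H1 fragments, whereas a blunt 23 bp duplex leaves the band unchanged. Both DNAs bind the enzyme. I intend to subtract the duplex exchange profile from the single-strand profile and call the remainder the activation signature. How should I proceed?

First establish whether your duplex really only binds, because the subtraction depends on it. Short blunt duplexes can activate SPRTN, mainly to take about 2 kDa off the C-terminus of H1. The remainder keeps roughly nine tenths of its mass and most epitopes, so it can pass for intact H1. Your single-strand lane only shows that deeper cuts are visible. You could end up subtracting away the very changes you want.

1. Prepare H1 with a single Cy5 on a cysteine at its extreme C-terminus. This matters most, since an internal or N-terminal dye would stay with the trimmed protein.
2. Remove all free dye, which could mask the released peptide.
3. Combine 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide in 150 mM NaCl, pH 7.4, at 30°C. Sample over two hours. Purify the duplex to remove single strands, and include no-DNA, no-enzyme and catalytically inactive enzyme controls.
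4. Run a Tris-Tricine gel, stopping while the front is still on it. Scan entire lanes for fluorescence before staining.
5. Count a DNA as activating if any product builds up above the controls, even one tiny peptide. Check that full-length signal drops in step.
6. Divide full-length signal by its starting value and fit F(t) = P + (1 − P)exp(−kt), with P as the plateau. Compare initial rates, k(1 − P), and record fragment sizes and SPRTN autocleavage separately.

If the duplex releases the peptide, your exchange experiment compares two activating DNAs that give different cutting patterns. Interpret it that way, and add DNA-free enzyme as a reference.

Any replacement for the duplex must pass both this assay and a binding test in your exchange buffer. The evidence for blunt-duplex activation is limited to short DNA in vitro, so do not assume the same behavior at another length, topology or salt concentration.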